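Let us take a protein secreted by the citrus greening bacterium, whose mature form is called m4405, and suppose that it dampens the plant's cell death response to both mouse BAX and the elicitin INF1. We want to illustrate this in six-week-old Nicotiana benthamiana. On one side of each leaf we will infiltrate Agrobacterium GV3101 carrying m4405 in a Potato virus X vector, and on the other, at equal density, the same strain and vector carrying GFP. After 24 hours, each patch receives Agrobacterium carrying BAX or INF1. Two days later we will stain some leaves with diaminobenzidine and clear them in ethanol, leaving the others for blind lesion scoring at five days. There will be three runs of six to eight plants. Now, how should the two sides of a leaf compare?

Picture one leaf with m4405 on the left and GFP on the right. Both sides get a day to begin expressing their protein, and then both get the same trigger. BAX and INF1 normally kill infiltrated N. benthamiana tissue within a few days, with hydrogen peroxide accumulating along the way. Diaminobenzidine reports that peroxide as a brown deposit, which we see once ethanol removes the chlorophyll.

We should ask whether the first infiltration could itself protect the tissue. Wounding and Agrobacterium can prime defences and reduce a second round of T-DNA delivery, and a resident virus can hinder a related one. But our GFP side receives the same wound, strain, density and vector at the same time. To mimic suppression, the interference would have to be much stronger on the m4405 side, and we have little reason to expect that. To hide suppression, it would have to nearly abolish death on both sides. After only 24 hours, both inducers generally still kill control tissue well, and our GFP patches will show directly whether they did.

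Could the virus carry m4405 across the leaf and protect the control? Cell-to-cell movement covers only short distances in the first days, and vascular spread goes mainly to young leaves. With separate patches on either side of the midrib, the inducers should act well before that matters.

So we expect a clear asymmetry with both inducers. Two days after challenge, the GFP patches should stain darker brown, while the m4405 patches stay paler. At five days, the GFP patches should be collapsed and necrotic, while the m4405 patches remain largely green or develop fewer, smaller lesions. Since the protein dampens the response, some residual staining and death would fit, and the paired comparison should illustrate suppression as planned.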